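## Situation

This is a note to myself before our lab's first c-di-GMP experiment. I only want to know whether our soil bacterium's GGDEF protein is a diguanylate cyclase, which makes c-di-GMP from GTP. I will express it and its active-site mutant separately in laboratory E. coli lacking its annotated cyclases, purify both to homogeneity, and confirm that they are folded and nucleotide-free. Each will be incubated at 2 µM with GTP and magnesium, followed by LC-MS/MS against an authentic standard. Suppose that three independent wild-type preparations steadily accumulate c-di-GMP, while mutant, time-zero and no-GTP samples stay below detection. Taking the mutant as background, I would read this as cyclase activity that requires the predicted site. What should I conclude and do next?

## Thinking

If my protein were not a cyclase, what could still make c-di-GMP appear in those tubes? My first thought is carry-over, since I know that many GGDEF proteins hold c-di-GMP at an inhibitory site through purification. Slow release could resemble synthesis. But I will have confirmed that the preparations are nucleotide-free, and extraction should reveal any bound product in the time-zero and no-GTP samples. Both are blank, so that explanation fails.

Could it be a contaminating enzyme? Removing the annotated cyclases does not prove that the host has none, and mass spectrometry can detect the work of a protein too scarce to see on a gel. Yet the mutant comes from the same host and is also purified to homogeneity. A contaminant would have to be an unrecognised cyclase that follows the wild type through three independent preparations while avoiding a folded, nearly identical protein. I find that very unlikely.

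Contaminated GTP or chemistry in the buffer would produce signal with the mutant too. A different product, such as a linear dinucleotide, should not match the authentic standard in retention time, mass and fragmentation. The design already separates both possibilities from real synthesis.

I should also ask whether the mutant is a fair background. If it retained some activity, subtracting it would understate the rate, but it is below detection and my question is only yes or no. If it had collapsed, its silence would say little about the site, but I will have checked folding. A subtle local change remains possible, although my claim that the site is required does not specify its exact chemical role.

Lastly, these enzymes work as dimers, and 2 µM protein might encourage pairing that needs a signal inside the bacterium. That bears on when the enzyme is active, but concentration cannot give it chemistry it lacks.

With those results, I would be very confident that the protein is a diguanylate cyclase in vitro and that its detectable activity requires the predicted site. I will run the experiment as planned and, if it comes out this way, write up that conclusion.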